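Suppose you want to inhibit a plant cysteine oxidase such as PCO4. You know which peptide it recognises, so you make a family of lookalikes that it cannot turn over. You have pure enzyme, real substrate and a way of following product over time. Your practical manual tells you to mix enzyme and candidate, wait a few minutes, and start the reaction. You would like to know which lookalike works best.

That wait is meant to catch slow binders, but here it can reverse your answer. A few minutes with a lookalike can leave PCO4 working several times faster, and you could throw away an inhibitor believing it to be an activator. Why doesn't the vehicle control save you? The change is caused by the lookalike, which the control enzyme never sees.

So put candidate and substrate in one tube, put enzyme in another, and combine them. That is your primary screen. Measure the linear rate and divide it by the vehicle rate. If the ratio is below one by more than your controls vary, follow up with a dose-response curve, mixing in the same way.

Treat preincubation as a separate experiment, and give both orders their own vehicle and unrelated-peptide controls. A ratio that rises with the wait points to priming, while one that falls points to slow inhibition.

We suspect a lingering change in conformation, but the evidence covers one enzyme and mimics of one substrate. With a related enzyme, try both orders on a few candidates first.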